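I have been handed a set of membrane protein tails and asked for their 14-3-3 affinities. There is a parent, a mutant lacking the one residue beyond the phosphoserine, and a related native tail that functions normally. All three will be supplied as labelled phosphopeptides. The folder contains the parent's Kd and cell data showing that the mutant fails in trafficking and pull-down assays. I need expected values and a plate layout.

My first impulse is to pencil in the mutant as a nonbinder, but those cells had to phosphorylate it themselves. Occupancy is roughly f × P/(Kd + P), with f the phosphorylated fraction and P the concentration of excess partner. The deletion can lower f while raising Kd. In my wells, f will be essentially one.

I will therefore start at 3 to 25 times the parent's Kd. That range rests on very few tails, so I will keep the pilot wide, using 10 nM peptide, gamma from 1 nM to 100 µM, and an unphosphorylated control. After fitting, I will add points near each Kd.

I must not automatically rank the native relative above the mutant, since related tails can differ a hundredfold. If the mutant binds at least as tightly, affinity alone cannot account for its failure.

Phosphorylation needs its own measurement. I will run a short kinase reaction so that rate differences stay visible, and estimate cellular f on phosphate-affinity gels alongside phosphatase-treated and serine-to-alanine samples.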